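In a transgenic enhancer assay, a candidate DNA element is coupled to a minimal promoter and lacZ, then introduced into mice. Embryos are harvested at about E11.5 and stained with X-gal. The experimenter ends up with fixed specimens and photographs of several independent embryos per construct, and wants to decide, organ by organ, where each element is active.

A positive score requires two events: cells make blue product, and an observer assigns it to the correct organ. A negative score therefore implies inactivity only where product would have been recognised.

For the liver, that condition can fail. Its blood supplies competing colour, and its position directly below the heart invites misattribution. These are plausible, though untested, reasons why activity in both organs can look like activity in the heart alone.

Because the resulting picture appears unambiguous, doubt is a poor guide to which specimens need checking. Selection must instead follow where hidden activity is plausible. Cover every construct if feasible, and otherwise begin with heart positives and elements accessible in fetal liver.

Thin slices remove the overlap, so cut 5 µm sections through both organs. The product must survive to be seen, so replace xylene, which can dissolve it, with graded paraffin:alcohol baths after dehydration. Confirm that known staining persists, then look for intracellular liver stain on at least two uncounterstained sections, using nontransgenic controls and independent embryos. Until then, a liver negative remains provisional.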